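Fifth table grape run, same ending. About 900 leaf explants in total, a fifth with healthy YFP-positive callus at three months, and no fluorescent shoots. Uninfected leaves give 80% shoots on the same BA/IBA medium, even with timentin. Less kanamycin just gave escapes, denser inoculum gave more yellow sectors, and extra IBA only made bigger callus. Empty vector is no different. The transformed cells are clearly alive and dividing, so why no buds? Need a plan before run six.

Try replacing IBA with IAA. Transformed cells under selection can need different hormones from uninfected leaves, and auxins are not interchangeable.

In run six, test 2.5 mg/L BA with 0.3, 0.4 and 0.5 mg/L IAA from preculture through shoot formation, beside a BA/IBA control. Favour 0.4, though your cultivar may differ. Use about 150 explants each, expecting a few percent at best, and score fluorescent shoots.

You may also be transforming wound cells that only form callus, missing the bud-forming cells near the petiole stub. Less likely, kanamycin kills the neighbouring tissue that buds depend on, or infection itself suppresses regeneration. To check, include about 30 leaves each uninfected, infected without selection and infected with selection. Map YFP against bud sites weekly.

- If unselected leaves make dark buds away from the fluorescent callus and IAA fails, change the target tissue.
- If fluorescent buds appear only without kanamycin, delay selection by one to two weeks and pick by YFP.
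- If infection alone stops budding, lower the OD600 to about 0.2 and limit cocultivation to two days.

Meanwhile, start meristematic bulks from your shoot cultures. Remove the apices repeatedly while raising BA from about 1 to 3 mg/L over three or four monthly passages, then inoculate thin slices. Check shoots for uniform YFP, as chimeras are common.

The best established fallback is embryogenic callus from immature anthers or ovaries. It takes six months or more and depends on genotype, so collect inflorescences at the next opportunity, about two weeks before bloom.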